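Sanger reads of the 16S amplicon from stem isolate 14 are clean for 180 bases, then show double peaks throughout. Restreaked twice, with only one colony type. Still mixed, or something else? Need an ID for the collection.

It's most likely a pure isolate whose 16S copies differ by a small insertion or deletion. The copies read together up to that point, then fall out of register. Two close relatives growing together could do the same, but that's less likely after two restreaks, and unrelated organisms would usually give double peaks earlier.

1. Sequence the same amplicon from the other end with 1492R, plus an internal reverse primer such as 519R or 907R to reach the trouble spot. Reads that stay clean until the same site support an indel.

2. Trim and assemble the clean stretches, then search against type strains in EzBioCloud or NCBI. You should get over 1,000 bases, usually plenty for a genus.

3. If you still doubt purity, vortex a suspension well, dilution plate it and sequence three separate colonies. The same break in all three points to differing copies. Clean but different reads mean a mixture, so stock those separately.

4. If the reverse reads are messy too, clone the amplicon and sequence about six clones, or use a single-copy gene such as gyrB or rpoB. For a firm species name, sequence the genome.

For the collection, record it as the genus plus "sp.", note the suspected variation between 16S copies, and keep the traces with the entry.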